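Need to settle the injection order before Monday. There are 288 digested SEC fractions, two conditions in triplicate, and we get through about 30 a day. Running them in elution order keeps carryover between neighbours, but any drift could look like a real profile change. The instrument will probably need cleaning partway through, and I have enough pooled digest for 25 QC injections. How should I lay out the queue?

Run three blocks of 96, each containing one replicate of both conditions, and keep elution order while pairing the conditions fraction by fraction. Assuming 48 fractions per sample, that means both fraction 1s, then both fraction 2s, and so on, randomising which condition goes first in each pair. Matched fractions then run within about an hour of each other, so drift affects both almost equally, and carryover still comes from similar material. Run the middle block in reverse elution order so that drift can't tilt all three replicates the same way.

Give each block seven pooled QCs, one at the start and one after every 16 samples. That uses 21, leaving two to check the system beforehand and two for after cleaning. Freeze the pool as single-use aliquots, and condition the column with a commercial digest to save it. With a blank or two at each boundary, a block takes about three and a half days, so book 12 days altogether.

Clean only between blocks if you can, choosing the first boundary if the QCs are already slipping, and keep the same column throughout. Set your stopping rules now: a 15 to 20% fall in identifications or a 30% fall in median intensity is a reasonable trigger. If you have to stop within a block, finish the pair, clean, pass a QC and repeat the last two or three pairs to measure the step.

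The cost of pairing is that carryover between conditions can slightly shrink real differences. Check a blank after a rich fraction before starting. If carryover exceeds about 1% and a stronger wash doesn't fix it, run each 48-fraction profile intact, back to back with its partner, alternating which condition leads.

Spike retention time peptides into every fraction to track performance between QCs. Use those and the pool for any drift correction, because equalising total signal across fractions would distort the real profiles.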